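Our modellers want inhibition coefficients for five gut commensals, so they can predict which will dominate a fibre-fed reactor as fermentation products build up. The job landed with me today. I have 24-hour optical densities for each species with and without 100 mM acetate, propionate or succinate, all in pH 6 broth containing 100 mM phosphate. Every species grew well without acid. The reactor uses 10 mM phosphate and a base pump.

Any coefficient I calculate now describes acid plus strong phosphate. Good acid-free growth doesn't make it transferable, because a buffer tolerated alone can deepen inhibition or turn a mild stimulant into an inhibitor. The model could eliminate a species that would thrive in the reactor.

So first I'll grow each species with each acid, and with none, at 0, 10, 50 and 100 mM phosphate. I need three independent cultures, sterile blanks, and pH readings after gas equilibration and after growth. At each phosphate level, I'll calculate R = blank-corrected OD with acid / blank-corrected OD without acid. Fitting OD against acid, phosphate and their interaction will help test any dependence.

If R holds steady, I can hand over 1 − R as fractional inhibition at this dose. If it moves, I'll supply the 10 mM values, provided pH held within about 0.3 units, and list the others separately with final pH. Where pH drifted, I'll repeat with automatic titration.

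Evidence for this interaction is narrow, so I can't assume one species answers for the other four.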